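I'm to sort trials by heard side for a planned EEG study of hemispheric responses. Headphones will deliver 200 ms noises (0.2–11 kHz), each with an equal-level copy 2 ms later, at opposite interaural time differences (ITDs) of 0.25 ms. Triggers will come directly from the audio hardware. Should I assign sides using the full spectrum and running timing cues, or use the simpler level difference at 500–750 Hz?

Trigger jitter would be the usual worry, but hardware triggering deals with it. The real issue is letting one frequency region speak for an interference pattern. Where a quantity keeps changing sign, the answer depends on where I look, and averaging over time may discard whatever breaks the tie.

My simpler option straddles a notch near 670 Hz in the lead-side ear, so it would pick the lag, although the region just above favors the lead. Since listeners mostly report the lead at this delay, I'd confuse contralateral with ipsilateral responses.

I'll take the fuller route. Levels win for the lag when they agree throughout the spectrum, at delay equal to ITD, whereas mine alternate. The overlap favors the lead despite neutral average phase, probably through emphasis on rising envelopes. To estimate that bias, I'll filter into gammatone bands over 0.2–1.5 kHz, standardize envelope slopes as z, and weight momentary ITDs by the product of both ears' 1/(1+exp(−z)), pooling about 100 tokens. Trials will be filed under the leading side.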